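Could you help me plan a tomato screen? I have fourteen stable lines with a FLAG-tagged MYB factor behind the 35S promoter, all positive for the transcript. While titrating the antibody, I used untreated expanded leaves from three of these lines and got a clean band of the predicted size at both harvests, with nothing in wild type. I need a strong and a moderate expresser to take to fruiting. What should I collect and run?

Collect expanded leaves from all fourteen lines, matching the age and position you used for the titration.

Leaves mislead when they destroy a regulatory protein so quickly that even abundant RNA yields no band. That calls for sampling where the native gene is most active and testing living leaf cells with MG132. Your untreated stable plants already give a repeatable leaf band, so you need neither measure.

1. Harvest three plants per line at the same time of day, and freeze the samples immediately.
2. Extract as before and load equal total protein.
3. Put wild type and one of your earlier positive extracts on every gel.
4. Probe for FLAG, keep the exposure unsaturated, and divide each band by its lane's total protein stain. Scale these values to the shared positive extract.
5. Choose one consistently strong line and one intermediate line, with a backup for each.

Before interpreting the fruit, check that the fusion works by comparing it with an untagged construct or rescuing a mutant. Band strength tells you only how much is present.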